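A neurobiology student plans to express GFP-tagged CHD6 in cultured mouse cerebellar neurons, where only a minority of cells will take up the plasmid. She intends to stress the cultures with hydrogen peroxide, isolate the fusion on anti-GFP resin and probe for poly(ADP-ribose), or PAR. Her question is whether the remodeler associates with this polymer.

**1. Why might a blank PAR lane mislead her?**

The bait may suppress what it is meant to catch. In HEK293 cells, CHD6 overexpression sharply reduces peroxide-induced PAR, even with the degrading enzyme PARG blocked. Whether neurons respond likewise needs testing.

**2. How should she test it?**

She should express the fusion and GFP alone, then apply 5 µM PARG inhibitor for 1 hour, with and without 1 mM peroxide. Untransfected neighbors would dominate a lysate blot, so she should stain for PAR and score only GFP-positive neurons. Peroxide must clearly raise PAR in the GFP-only group. Similar induction with the fusion would justify trying her immunoprecipitation, while much weaker induction would rule it out.

**3. Which assay should she plan on meanwhile?**

For CHD6, the default is to supply the polymer. She should incubate extract containing PARG inhibitor with biotin-PAR on streptavidin beads, wash, and blot for GFP. Biotin-only beads, GFP alone and the known binder CHD4 serve as controls. Recovery would demonstrate association with supplied PAR, so she should scale up her cultures for that assay.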